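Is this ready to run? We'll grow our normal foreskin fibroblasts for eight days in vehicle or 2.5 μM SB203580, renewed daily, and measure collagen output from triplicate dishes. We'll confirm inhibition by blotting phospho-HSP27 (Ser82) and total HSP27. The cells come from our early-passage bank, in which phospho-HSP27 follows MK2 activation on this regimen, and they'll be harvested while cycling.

You are using a stand-in for the target's activity, which can mislead wherever another input keeps the stand-in high. In Rothmund–Thomson fibroblasts, for example, phospho-HSP27 can persist for unknown reasons despite p38 blockade, and one has to look for loss of the upper band on a total MK2 blot.

For that error to arise, HSP27 phosphorylation must part company with MK2 activation. You already know that the two move together in this strain, at this age and under this dosing, and you aren't extending the assay to any other cells.

So yes, run it as written. Load vehicle and drug samples on the same gel, normalise phospho-HSP27 to total HSP27, and take the usual reduction as confirmation that p38 is inhibited.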